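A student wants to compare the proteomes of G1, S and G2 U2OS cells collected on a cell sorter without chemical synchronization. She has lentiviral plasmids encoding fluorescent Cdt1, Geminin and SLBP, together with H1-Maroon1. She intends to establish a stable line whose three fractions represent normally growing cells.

**1. Why is the usual choice, keeping every reporter and selecting Maroon-positive cells, risky?**
Stable H1-Maroon1 can hinder U2OS growth, making her fractions unrepresentative. Evidence is limited, so she should check doubling times against untransduced cells.

**2. What should she build instead?**
She should cut out H1-Maroon1 before packaging and select each vector with its own antibiotic marker. The remaining reporters resolve all three fractions.

**3. Which cells belong in her G1 tube?**
She needs Geminin-low cells with modest Cdt1 and moderate SLBP. Those brightest for both are frequently quiescent or senescent.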